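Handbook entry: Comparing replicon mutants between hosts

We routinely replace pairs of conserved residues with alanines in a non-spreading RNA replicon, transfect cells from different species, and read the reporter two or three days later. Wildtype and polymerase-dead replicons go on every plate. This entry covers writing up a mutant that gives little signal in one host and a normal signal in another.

1. Sequence before calling the residues dispensable. Revertants can take over within 48 to 72 hours without spreading, making a shared requirement look host-specific.
2. Extract early and late RNA from the permissive cells, treat it with DNase, and sequence an RT-PCR product spanning both substitutions, because reporter controls cannot identify what replicated.
3. Compare each altered base with the input transcript's trace, since consensus calls hide mixtures.
4. If wildtype peaks grow, stop treating the signal as mutant fitness. Repeat from a fresh, verified clone, because contamination can mimic reversion.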